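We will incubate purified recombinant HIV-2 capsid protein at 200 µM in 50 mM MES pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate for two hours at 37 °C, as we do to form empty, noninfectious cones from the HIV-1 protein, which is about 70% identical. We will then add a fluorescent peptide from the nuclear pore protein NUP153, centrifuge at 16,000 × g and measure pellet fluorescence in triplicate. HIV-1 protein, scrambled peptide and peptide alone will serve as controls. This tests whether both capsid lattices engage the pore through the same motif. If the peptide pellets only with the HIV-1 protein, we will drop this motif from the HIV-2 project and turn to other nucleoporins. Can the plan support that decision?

The decision rests on a negative result, so the issue is whether anything besides a difference in motif recognition could leave the HIV-2 pellet dark. Peptide precipitation is covered by the peptide-alone control, and nonspecific sticking or trapping by the scrambled sequence. High salt or the fluorophore could weaken binding, but a positive HIV-1 result would show that the labeled peptide works in this buffer. Triplicates should be adequate for a large difference.

None of these controls, however, shows that the HIV-2 tube contains a lattice. Peptide reaches the pellet only if the protein forms assemblies large enough to sediment at 16,000 × g, and the assembly conditions are borrowed from HIV-1. Seventy percent identity implies a shared fold, but leaves roughly 70 differing residues, and even single substitutions can change capsid assembly efficiency or shape. Concentrated protein, salt and inositol hexakisphosphate favor assembly without guaranteeing it. The HIV-2 protein could remain soluble or form small particles that stay in the supernatant, giving exactly the proposed negative result even if its native capsid binds NUP153 well.

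A visible pellet would not settle this, since amorphous aggregate also sediments. In HIV-1, the NUP153 motif binds a pocket involving neighboring subunits, so an aggregate could lack the relevant site. The risk of mistaking failed assembly for failed binding therefore remains, and it could send the project away from a conserved interaction.

As written, the plan cannot support dropping the motif. The assay should go ahead with two additions: negative-stain electron microscopy to confirm ordered HIV-2 cones or tubes under the binding conditions, and a gel of pellet and supernatant so that fluorescence can be normalized to sedimented capsid protein. Turning to other nucleoporins is justified only if a comparable amount of properly assembled HIV-2 lattice still fails to bring down the peptide.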